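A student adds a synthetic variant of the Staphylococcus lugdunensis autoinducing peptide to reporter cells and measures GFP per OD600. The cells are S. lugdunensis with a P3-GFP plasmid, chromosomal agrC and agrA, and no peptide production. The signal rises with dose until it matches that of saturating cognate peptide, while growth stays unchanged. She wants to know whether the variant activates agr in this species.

The receptor is being tested in its own species.

**When can activation mislead?** It can mislead when AgrC and AgrA are transplanted into Bacillus subtilis, where some native inhibitors activate and basal AgrA activity can narrow the window.

**Does that concern apply here?** No. Her result comes from S. lugdunensis, so nothing has to carry over between hosts.

**What should she report?** She should call the variant an agonist in this strain, plot (sample − vehicle)/(cognate − vehicle) against dose using blank-corrected GFP per OD600, and give the EC50.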